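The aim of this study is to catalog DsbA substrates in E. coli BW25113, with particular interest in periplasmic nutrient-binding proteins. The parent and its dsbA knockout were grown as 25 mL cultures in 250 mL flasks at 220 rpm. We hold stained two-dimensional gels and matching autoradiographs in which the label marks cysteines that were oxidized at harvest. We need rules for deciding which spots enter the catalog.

The existing gels can nominate substrates but cannot exclude them. Some proteins oxidize in air without DsbA, leaving a reduced fraction of roughly oxidation half-time / (oxidation half-time + doubling time). A stable protein with a five-minute half-time in cells doubling hourly would be under one-tenth reduced, and easily overlooked.

The primary comparison will therefore use both strains grown at 37 °C in MOPS-glucose in sealed 15 mL screw-cap tubes with no headspace. An aerated pair will run concurrently. A pilot will test a starting OD600 of 0.01–0.02 and establish whether growth continues to 0.4. Samples will enter ice-cold TCA, at 10% final concentration, the moment tubes are opened.

Label and stain will be scaled to EF-Tu, GapA, AhpC and GroEL. A spot qualifies as a candidate if its label-to-protein ratio is reproducibly at least 1.5-fold higher in the parent within one oxygen condition, which the catalog will record.

The oxygen effect has had little replication, so OmpA must show a larger loss in the sealed mutant before we interpret negative results.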